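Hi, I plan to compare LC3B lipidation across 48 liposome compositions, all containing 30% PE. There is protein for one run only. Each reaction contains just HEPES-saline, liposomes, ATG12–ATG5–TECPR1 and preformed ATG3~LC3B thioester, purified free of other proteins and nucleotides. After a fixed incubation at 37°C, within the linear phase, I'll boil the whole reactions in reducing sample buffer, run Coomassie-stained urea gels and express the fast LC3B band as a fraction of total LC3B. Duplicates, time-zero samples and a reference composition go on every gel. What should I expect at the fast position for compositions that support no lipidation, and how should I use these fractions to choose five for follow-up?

The fast band is a useful measure only if nothing except lipidated LC3B runs there, so consider what else your reactions could produce. In a full conjugation mixture, ATG7 and ATP generate adenylated LC3B, which can run fast and be mistaken for the lipidated form. You have neither, and the purified thioester brings no nucleotide with it. Unprocessed LC3B can also migrate misleadingly, but only LC3B ending in the exposed glycine could have been loaded onto ATG3.

Unused thioester should be cleaved by boiling in reducing buffer, releasing LC3B that runs at the ordinary, slower position. Any that hydrolyses during the incubation ends up there too, so both remain in your denominator. Some thioester could conceivably react with PE while the sample heats, but detergent disperses the membranes and the reducing thiol is in large excess. Your time-zero samples would also reveal such a background. If some compositions contain PS, it may act as an additional acceptor, but that is still lipidation, which is what you are ranking.

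The remaining concerns are quantitative. Exhausting the thioester would make good compositions look alike, but you are sampling within the linear phase. Loading differences largely cancel in a within-lane fraction, and a modest difference in staining between the two forms would alter the values without changing their order. Boiling whole reactions avoids differences in liposome recovery, while the reference composition lets you compare gels.

For compositions that support no lipidation, you should therefore expect essentially nothing at the fast position beyond the time-zero background, and I see little risk of a false band driving your selection. Go ahead as planned. Subtract the time-zero fraction, normalize to the reference on the same gel, and take the five highest duplicate means, treating differences smaller than the duplicate scatter as ties.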